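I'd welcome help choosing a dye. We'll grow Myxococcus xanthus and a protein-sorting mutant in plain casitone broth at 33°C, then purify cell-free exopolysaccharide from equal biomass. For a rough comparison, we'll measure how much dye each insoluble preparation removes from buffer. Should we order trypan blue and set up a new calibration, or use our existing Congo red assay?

A sorting mutant paired with that dye does make me pause. Probes applied to living material can suppress the activity they are supposed to reveal. In agar, Congo red can inhibit strains with defective envelopes, and their meagre spots are then misread as low polysaccharide production.

For that to happen, however, the dye has to meet living cells. Yours will finish making their polymer in plain broth and be removed before any dye is added. There will be no growth left to inhibit, so switching offers no advantage on that score.

Stay with your Congo red assay. Give each preparation the same dye concentration and binding time, pellet the material, and read the supernatant against your dye-only tube. Express the result as dye bound per unit of starting biomass.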